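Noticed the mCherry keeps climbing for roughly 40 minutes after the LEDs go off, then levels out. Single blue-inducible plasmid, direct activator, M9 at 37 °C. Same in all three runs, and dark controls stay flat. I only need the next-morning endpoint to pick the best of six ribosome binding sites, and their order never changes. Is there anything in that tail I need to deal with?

No, that tail is normal, and you can go ahead and pick your ribosome binding site. mCherry takes tens of minutes to mature at 37 °C, so protein made in the light keeps turning fluorescent after the LEDs go off. Leftover mRNA and the activator's return to its dark state add a little more. The plateau and flat dark controls show that the system switches off properly.

By the next morning, maturation will have long since caught up, and because all six constructs use the same reporter, the delay won't bias the comparison. Keep the illumination and reading times consistent, subtract a nonfluorescent control, and compare fluorescence per OD. If the lights run right up to your endpoint, give the cultures an hour shaking in the dark before reading, since maturation needs oxygen.

With the same order in three runs, you have enough to choose. If the top two are close, take the one that grows better. If you later replace mCherry with another gene, carry the runner-up along too, because ribosome binding site strength depends partly on the start of the coding sequence.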